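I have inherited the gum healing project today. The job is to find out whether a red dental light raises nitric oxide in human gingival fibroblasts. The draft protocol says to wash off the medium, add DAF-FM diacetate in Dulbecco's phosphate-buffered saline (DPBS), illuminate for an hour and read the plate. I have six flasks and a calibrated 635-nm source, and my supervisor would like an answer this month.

That DPBS has no fuel in it. Washing cuts background, but it also leaves my cells without supplied substrate for the entire exposure. I could get a flat result and wrongly blame the light.

I can't just add whichever fuel is on the shelf, either. Pyruvate can support a modest rise under red light, whereas succinate can turn the response into a fall. That knowledge rests on one retinal line, and the explanation involving complex I versus complex II is unproven, so I need to check my fibroblasts directly.

My default will be DPBS with 8 mM sodium pyruvate and 5 µM dye at 37°C. Beside it I'll run plain DPBS and DPBS with glucose, which I can't assume is equivalent. Each gets foil-covered shams on the same plate. I'll deliver 0.8 mW/cm² for 60 minutes, read immediately and over several hours, and keep raw values beside 100 × (exposed − sham)/sham for each buffer.

If I see a rise, I'll check it with a nitric oxide scavenger and illuminated cell-free dye. Dose changes can wait until the fuel is settled.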